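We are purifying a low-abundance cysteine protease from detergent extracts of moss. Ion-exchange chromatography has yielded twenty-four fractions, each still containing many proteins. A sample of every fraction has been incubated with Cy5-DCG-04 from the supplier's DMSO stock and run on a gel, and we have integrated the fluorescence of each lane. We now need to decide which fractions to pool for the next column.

The usual choice is to pool the brightest fractions, but brightness may follow bulk protein instead of protease. Write the signal as F = S + B, where S comes from protease active sites and B from other labelling. The standard probe is an ethyl ester that can react with many proteins, so with scarce enzyme, B can dominate.

Pretreatment with 10 µM E-64 for 30 minutes leaves roughly B, giving S = F(untreated) − F(inhibited). However, a small difference between large, noisy numbers is unreliable. More probe may just raise B, so we need a more selective reagent.

The free acid is probably positioned better in the active site by its carboxylate. Make it freshly by holding 100 µM probe in 10 mM NaOH and 10% DMSO for one hour, dark and at room temperature. Label at 1 µM for an hour at pH 5.5 with 2 mM DTT, then pool by competed band intensity.

The reduction in B has never been quantified, so first compare both forms on one fraction, with and without E-64.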